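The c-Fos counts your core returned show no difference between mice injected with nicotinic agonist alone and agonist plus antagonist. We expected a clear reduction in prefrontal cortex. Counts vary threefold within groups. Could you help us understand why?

Most likely, the threefold scatter is hiding any reduction. Handling and injection stress strongly induce prefrontal c-Fos, and staining batch or section level can add variation. Alternatively, the agonist never raised c-Fos, or the antagonist's dose, timing or subtype selectivity was wrong.

First compare agonist alone with vehicle, if you have it, since without an increase there was nothing to block. Then plot counts by staining batch and perfusion order. We can recount blind in three or four matched prelimbic sections per mouse, and restain spare sections together if batches differ.

If that doesn't resolve it, repeat with vehicle and antagonist-only controls and 8 to 10 mice per group. Habituate to injections for five days, give antagonist 15 to 30 minutes before agonist, and perfuse 90 minutes after agonist. If you used methyllycaconitine, which enters the brain poorly and works only in some setups, check brain receptor occupancy before ruling out α7.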